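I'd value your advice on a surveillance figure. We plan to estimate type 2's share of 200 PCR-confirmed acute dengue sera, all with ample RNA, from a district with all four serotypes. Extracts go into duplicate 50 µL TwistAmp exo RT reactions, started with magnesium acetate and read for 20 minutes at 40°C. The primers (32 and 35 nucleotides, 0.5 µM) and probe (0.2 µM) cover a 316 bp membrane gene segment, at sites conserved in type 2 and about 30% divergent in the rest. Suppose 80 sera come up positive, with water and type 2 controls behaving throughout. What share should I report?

The main question is whether other serotypes could contribute to the 80 positives, since recombinase amplification at 40°C tolerates some mismatches. At 30% divergence, however, each primer faces roughly ten mismatches, and a typical exo probe of about 50 nucleotides faces roughly fifteen. A false signal requires both primers to work and the probe to pair well enough for cleavage. Even with ample RNA, that combination is unlikely. Inflating a true 30% share to 40% would require about 20 of 140 other sera to clear all three barriers.

Missed positives are the opposite risk, because 316 bp is longer than the ideal 100–200 bp and amplifies more slowly. Abundant template should nevertheless give signal in roughly 5–10 minutes, inside the 20-minute window and before the reaction's energy supply runs down. Each tube holds 25 pmol of each primer and 10 pmol of probe, so their depletion limits the plateau after a positive is already visible.

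The share to report is 80 of 200, or 40% positive for type 2, with a 95% confidence interval of about 33–47%, among these PCR-confirmed acute dengue sera.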